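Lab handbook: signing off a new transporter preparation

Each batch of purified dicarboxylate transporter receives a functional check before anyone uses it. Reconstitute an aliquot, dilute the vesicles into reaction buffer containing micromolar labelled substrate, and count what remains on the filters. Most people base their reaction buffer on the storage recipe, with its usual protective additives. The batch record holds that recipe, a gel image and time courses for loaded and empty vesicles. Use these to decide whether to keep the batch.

A flat time course can get good protein thrown away. At 5 mM, TCEP can silence a dicarboxylate transporter, apparently because its three flexible carboxylate arms let it bind despite its bulk.

1. Mark every ingredient with multiple acidic groups, including storage carryover. Treat millimolar ones as inhibitors until tested, because a thousandfold excess makes even weak binding count.
2. Leave out reductant where possible. Otherwise choose 5 mM β-mercaptoethanol, which has no carboxylates, or TCEP at 0.5 mM or less.
3. Titrate marked ingredients alongside additive-free and protein-free samples, and keep a level that preserves the initial rate. This is the decisive check, since the suggested limits derive from just one protein.
4. Equalise final pH, sodium and potassium, because TCEP hydrochloride acidifies buffers and neutralising it adds ions.
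5. Try an unrelated reductant at the same concentration, so that a redox effect is not mistaken for binding.
6. Raise the substrate concentration, because relief of inhibition supports competition.

Reject the batch only if it remains inactive with the suspects removed.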